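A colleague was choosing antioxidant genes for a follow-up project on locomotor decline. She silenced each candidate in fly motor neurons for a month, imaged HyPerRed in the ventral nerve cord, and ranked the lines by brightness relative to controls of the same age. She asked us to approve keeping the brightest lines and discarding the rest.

This ranking could discard her best candidates. A month of impaired antioxidant metabolism may extinguish HyPerRed beyond normal ageing, so stressed neurons can look dim. Evidence for this is limited, and she should test it directly. In every line, at each age imaged, she should confirm signal above sensorless tissue and a response to added peroxide, comparing only ages at which all lines pass. Dark samples should be tallied as unmeasurable. At one month, she should rank lipid damage instead, dividing 4-hydroxynonenal staining by N-cadherin staining in the same region.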